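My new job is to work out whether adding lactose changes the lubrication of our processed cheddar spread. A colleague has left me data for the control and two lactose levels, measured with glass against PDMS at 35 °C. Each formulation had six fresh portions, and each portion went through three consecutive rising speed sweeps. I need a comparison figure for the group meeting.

I should represent each formulation by the mean of its six first sweeps, with their standard deviation at every speed. Those come closest to intact cheese. Sliding appears to break the emulsion and leave fat on the contact, making later boundary peaks lower and narrower. Lactose could change how much that happens, so pooling everything, or dropping sweep one as running-in, could shrink the very difference I am looking for.

Sweeps two and three will each get their own average in a stability panel. For every portion, I will calculate (μ₁ − μ₃)/μ₁ from the peak heights. I will also search the raw first traces for a dip, perhaps around 0.3–0.5 mm/s, since anything after it may reflect damaged material. Little fall, steady peak width and no dip would suggest shear stability.

Curves alone cannot prove coalescence. I will run a stable Newtonian oil on fresh pins, and if it drifts similarly, repeat the cheese measurements on conditioned, cleaned pins. My figure will describe friction only, since first sweeps are not established as better predictors of mouthfeel.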